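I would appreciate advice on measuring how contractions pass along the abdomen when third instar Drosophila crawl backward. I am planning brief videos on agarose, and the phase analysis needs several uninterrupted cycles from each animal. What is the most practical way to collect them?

Knot one filament of dental floss around each larva's thorax and leave it there while filming. Tied larvae make runs of backward waves, with accounts giving 3–10 per bout. Untied ones hardly ever reverse and usually stop after one or two waves, so waiting wastes camera time.

Start with a loop that dents the cuticle without damaging it. In about ten larvae of your genotype, check for runs of at least three waves and normal crawling after removal. If both hold, record tied animals for 1–2 min each and report induced backward crawling.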